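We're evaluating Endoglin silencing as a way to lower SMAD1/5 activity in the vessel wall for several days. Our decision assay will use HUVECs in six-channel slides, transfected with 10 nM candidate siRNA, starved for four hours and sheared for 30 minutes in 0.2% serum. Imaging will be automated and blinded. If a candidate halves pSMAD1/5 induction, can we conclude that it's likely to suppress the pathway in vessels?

Your test and your intended use differ in how much input the target has available, as well as in duration. Disabling something that scavenges a rare molecule can cut output sharply. Where that molecule is plentiful, enough may arrive unaided, and the same intervention achieves little.

Endoglin assists the receptor ALK1 in capturing BMP9 and BMP10. Blood holds about 0.5–15 ng/mL BMP9, at least ten times what half-activates ALK1, while your assay holds a five-hundredth of that. This probably explains why silencing lowers the 30-minute response in 0.2% serum but makes no detectable difference in 20%.

There is worse news, which doesn't follow from scarcity alone. After 24 hours of flow in 20% serum, Endoglin-depleted HUVECs have increased pSMAD1/5 at both low and high shear. This hasn't been confirmed in vessels, but you could advance a candidate that does the opposite of what you want. Your result would establish only acute suppression in starved cells.

Base the decision on unstarved cells in complete medium with 20% serum. Run candidate and control at 1 and 30 dyn/cm², ramping up before long high-shear exposure, and read separate slides at 30 minutes and 24 hours. Confirm adaptation at the later time: high-shear controls should be aligned, with more KLF2 and less pSMAD1/5 than low-shear controls. Corroborate with ID3 and EDN1 transcripts, and call a candidate suppressive only if the signal is down in those adapted, well-supplied cells.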